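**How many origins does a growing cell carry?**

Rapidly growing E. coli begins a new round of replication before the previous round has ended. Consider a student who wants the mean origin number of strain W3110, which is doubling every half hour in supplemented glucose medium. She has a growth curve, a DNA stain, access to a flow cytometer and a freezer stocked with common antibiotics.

She should add rifampicin (300 µg/ml) and cephalexin (36 µg/ml) together during exponential growth. With initiation and division blocked, existing forks run to completion and each origin yields one chromosome. After about four hours, when the histogram shows stable, separate peaks, she calculates Σ n·f(n), where f(n) is the fraction of cells containing n chromosomes.

Chloramphenicol seems an equally good choice, because it stops synthesis of the initiator DnaA almost immediately. Initiation nevertheless carries on longer than in rifampicin. A likely but unproven reason is that transcription near the origin assists firing. The additional rounds finish normally, producing a convincing histogram whose mean may be about a quarter too high. Even with division blocked and replication complete, a chloramphenicol count is only an upper bound.

This difference has not been found consistently across laboratories. She can test it by treating half her culture with chloramphenicol (200 µg/ml) and cephalexin and comparing the two means. Rifampicin remains the better reference, although it may not act instantly and can fail when DnaA is hyperactive or greatly overproduced.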